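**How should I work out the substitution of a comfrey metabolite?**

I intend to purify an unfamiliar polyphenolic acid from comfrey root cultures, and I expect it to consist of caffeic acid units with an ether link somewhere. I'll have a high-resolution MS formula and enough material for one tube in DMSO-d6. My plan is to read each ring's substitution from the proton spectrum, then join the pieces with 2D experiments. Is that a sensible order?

**Best answer**

Put a hydrogen count ahead of the ring assignments. In DMSO-d6, salvianolic acid O fails to show an aromatic proton and an oxymethine proton, whose signals probably broaden into the baseline. Both appear as broad singlets when D2O is added. Without them, a ring with three substituents can seem to have four, and the NOESY cross-peak that places the ether is lost. I can't say whether your acid will do the same, so work in this order.

1. Take the hydrogen total from your MS formula and subtract the OH and COOH protons. The remainder is the number of C–H protons you need to find.

2. Record the proton spectrum and integrate the carbon-bound signals against a clean one-proton peak. Look also for any splitting that has no visible partner. If the formula is accounted for, go to step 5.

3. If you are short, **add a few microlitres of D2O to that same tube, mix, and reacquire with unchanged settings.** This is the step that matters most.

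4. Overlay the spectra and recount. Habit will draw your eye to the OH peaks that vanish, but you are looking for peaks that arrive. Include them even when they are broad. If a gap remains, leave the affected ring unassigned.

5. Collect the carbon data. Some carbons, including those bearing recovered protons, can still be absent from the ¹³C spectrum, so take their shifts from HSQC and HMBC cross-peaks. Begin at room temperature. You can try 328 K for remaining gaps, although warming may give you nothing extra.

6. Join the units by HMBC and place the ether by NOESY, making use of cross-peaks from any recovered protons.

Take D2O along to your first session, and assign the comfrey compound's rings once its hydrogens add up.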